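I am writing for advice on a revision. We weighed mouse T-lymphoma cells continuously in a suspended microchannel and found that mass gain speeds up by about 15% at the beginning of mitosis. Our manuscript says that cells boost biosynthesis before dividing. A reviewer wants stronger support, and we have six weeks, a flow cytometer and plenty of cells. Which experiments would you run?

Most people would add a translation assay and stop once it showed a rise. Yet translation can increase while the extra mass comes from solutes entering as mitotic cells swell. You need to see whether the acceleration survives without swelling.

First, establish a dose of the sodium–proton exchange blocker EIPA that suppresses the volume increase but preserves G2 growth. Begin at 10 µM, supplied continuously from one to four hours before mitosis. Make sure your entry marker works without swelling.

Next, weigh treated and vehicle cells every minute. Compare mass-normalised slopes for mitotic minutes 0–15 and the preceding 30 minutes as a ratio for each cell.

Finally, pulse both groups with O-propargyl-puromycin for ten minutes. Gate prophase as positive for phospho-histone H3 and cyclin A, and normalise to G2 in the same tube. Avoid mitotic arrest, which depresses growth.

A persisting acceleration supports your claim. If it vanishes with translation intact, call it swelling-associated and present translation separately. Losing both is inconclusive. Mention that this control has limited validation and that EIPA also alters pH and macropinocytosis.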